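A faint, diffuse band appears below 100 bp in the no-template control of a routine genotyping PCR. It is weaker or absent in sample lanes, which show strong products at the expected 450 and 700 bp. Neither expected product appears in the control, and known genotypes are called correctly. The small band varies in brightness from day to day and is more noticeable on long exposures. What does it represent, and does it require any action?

This is almost certainly primer dimer, and it needs no action. Primers anneal to each other and get extended most readily when there is no template competing for reagents, which is why the band is strongest in the control. Small differences in setup time and temperature explain the daily variation. With neither expected product in the control and known genotypes called correctly, your results stand.

If it ever starts to weaken the real bands or confuse scoring, try these in order:

1. Set up on ice and load into a preheated block, or use a hot-start polymerase, since dimers often begin forming before cycling.
2. Reduce each primer to about 0.2 µM if you use more.
3. Raise the annealing temperature by 2 °C or drop a few cycles, checking that heterozygotes still show the 700 bp band clearly.

A 450 or 700 bp band in the control would be a reason to repeat with fresh reagents. Otherwise, note the dimer as expected in your protocol and carry on.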